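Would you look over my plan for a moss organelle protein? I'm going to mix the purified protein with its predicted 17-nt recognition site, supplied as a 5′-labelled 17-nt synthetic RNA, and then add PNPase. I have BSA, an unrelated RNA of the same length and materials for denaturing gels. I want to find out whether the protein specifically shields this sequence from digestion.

Your design is fine. The substrate to worry about is a short site followed by a 3′ tail, which PNPase can degrade even though the protein binds. Experience with that differs among labs, so people using tails should compare them with a trimmed version. Your RNA ends where the site ends, so there is nothing to remove and no second version to make.

Put trace labelled RNA and 1.2 µg protein in 14 µL of 20 mM Tris-HCl pH 8.0, 100 mM KCl, 10% glycerol, 1 mM spermidine, RNase inhibitor and 2 mM each of DTT, MgCl₂ and sodium phosphate. After 20 minutes on ice, add 0.2 µg PNPase and leave it at 25°C for 30 minutes.

Run a 20% denaturing gel, using protein without PNPase as the reference in case the preparation carries nucleases. Include your unrelated RNA, and a tube with the same mass of BSA replacing the protein. If both controls are digested and the 17-nt band persists with your protein, even in part, conclude that it specifically protects the site.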